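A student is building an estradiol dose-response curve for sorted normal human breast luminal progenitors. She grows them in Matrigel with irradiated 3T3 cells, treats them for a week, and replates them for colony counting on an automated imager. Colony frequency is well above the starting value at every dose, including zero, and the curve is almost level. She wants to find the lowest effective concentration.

**Why is the curve level?** Fibroblasts alone can nearly double progenitor frequency, hiding most of estradiol's effect.

**What should she change?** She should repeat the doses on 50,000 progenitors per 96-well gel, without fibroblasts. They can persist alone at this density. Results vary between labs, so she should verify that zero-dose wells hold their starting frequency.

**How can she confirm responsiveness?** She should measure PGR, GREB1, H19 and ESR1 together at 24 hours, and perhaps on treatment day seven. PGR usually rises, but flat PGR and TFF1 alone do not disqualify a culture.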